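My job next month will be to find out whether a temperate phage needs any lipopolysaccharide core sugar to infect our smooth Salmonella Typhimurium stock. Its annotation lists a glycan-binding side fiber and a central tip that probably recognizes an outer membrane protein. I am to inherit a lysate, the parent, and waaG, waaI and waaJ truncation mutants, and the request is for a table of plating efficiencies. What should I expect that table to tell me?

A quick table could mark a sugar as dispensable when the parent cannot be infected without it. All three truncations lose O-antigen along with part of the core. For Gifsy-1 on Typhimurium, that loss lets the tail tip reach OmpC, so plaquing stays almost normal even though smooth cells require the branch galactose, Gal II. I don't know that my phage does the same, but three high efficiencies would fit either answer.

The strain I need most is therefore a waaB deletion in the smooth parent, which lacks Gal II. I will check by silver staining that it keeps its O-antigen, and put waaB back on a plasmid. That costs one deletion, one plasmid and a gel, although it says nothing about main-chain sugars.

I also need a rough strain with its whole core, made by deleting O-antigen synthesis genes. It gives me a baseline from which the truncations differ only in the core.

I will plate on everything and measure adsorption whether or not plaques appear. Each tube gets 200 µL of cells at 10^9 CFU/mL and 200 µL of phage at 10^7 PFU/mL. After 20 minutes at 37°C, I will spin at 12,000 rpm for 2 minutes at 4°C and titre the free phage against a tube without cells. Weaker binding would show that the core contributes, but not that it is essential.

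Each candidate protein gets deleted twice, once in smooth cells and once in rough, to catch any that matter only without O-antigen.

A resistant rough control sends me after O-antigen. A resistant waaB mutant, rescued by the plasmid, alongside sensitive truncations means that I map in smooth cells. Plaques everywhere with poor adsorption to truncations call for lipopolysaccharide competition on smooth cells to test other core sugars. Normal plaques and adsorption everywhere mean deleting proteins in wild type and leaving the main chain an open question.

I will order the waaB primers before pouring any plates.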